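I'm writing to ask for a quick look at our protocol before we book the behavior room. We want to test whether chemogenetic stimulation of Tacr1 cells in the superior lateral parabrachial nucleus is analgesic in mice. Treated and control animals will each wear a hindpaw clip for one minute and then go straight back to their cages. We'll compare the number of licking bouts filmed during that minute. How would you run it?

You could easily end up announcing analgesia in mice whose response has grown. Stimulating these cells cuts licking bouts during the pinch, as silencing them does, but it also brings close to twice the shaking and minutes of licking after the clip is off. Your protocol would miss both.

Make two changes above all: measure shaking time, and postpone the return to the cage. After dosing, film a baseline, then the 60-second pinch (70 at the very most), then a fixed recovery period long enough for controls to settle. I would try five minutes. Keep clip history equal between groups. Someone blind to treatment should tabulate seconds of shaking and licking, licking bouts, escape attempts and freezing for each phase.

Less licking supports analgesia only if the mice move well and none of the other responses increases. Should shaking or later licking go up, the videos won't distinguish greater pain from a switch in defensive behavior. In that event, drop the analgesia claim, and book a 10% mustard oil hindpaw test and an open field session to assess arousal.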